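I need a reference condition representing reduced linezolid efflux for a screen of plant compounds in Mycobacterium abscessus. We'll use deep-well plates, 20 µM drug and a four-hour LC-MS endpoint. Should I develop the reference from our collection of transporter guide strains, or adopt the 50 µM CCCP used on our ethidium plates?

The second option moves a positive control from one readout to another. But being a positive control belongs to the whole pairing of treatment, substrate and conditions, and may not survive the move.

If my CCCP wells stayed at baseline, I might decide that there was no proton-driven export to inhibit and redirect the screen toward ATP-driven pumps. Yet CCCP can raise ethidium without budging linezolid in this species, while depletion of a transporter from the proton-driven MmpL family does raise the drug. The evidence is narrow and the discrepancy unexplained, but it concerns exactly my system.

So I'll use the guide strains, induced for 18–24 hours beside a non-targeting control. To qualify as the reference, a knockdown must increase linezolid in live cells but not after an hour in 4% paraformaldehyde, each relative to matching undepleted cells. Guide-resistant active protein must also reverse the increase, while similarly expressed inactive protein must not.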